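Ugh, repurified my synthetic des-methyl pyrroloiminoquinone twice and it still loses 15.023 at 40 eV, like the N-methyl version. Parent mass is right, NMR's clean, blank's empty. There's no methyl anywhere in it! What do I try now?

Stop purifying, because your compound is probably fine. That mass fits a methyl radical (NH would be 15.011), which methyl-free pyrroloiminoquinones such as makaluvamine I can lose at 40 eV. The core apparently rearranges, though the mechanism is unknown.

1. Distinguish the pair by retention time and a 14.016 shift in both the precursor and fragments retaining the core.
2. Use a narrow isolation window and check that the fragment tracks the parent peak, to exclude the less likely possibility of co-isolation.
3. If you want to use the loss itself, run both compounds at 10 to 50 eV in 10 eV steps. Direct N-methyl cleavage may appear earlier and more strongly, but trust that for unknowns only if several standards of each kind separate cleanly within your class.

If you need the mechanism, an N-CD3 analogue will separate methyl cleavage (18.042) from skeletal loss. Keep your des-methyl compound as a negative control for any methylation screen.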